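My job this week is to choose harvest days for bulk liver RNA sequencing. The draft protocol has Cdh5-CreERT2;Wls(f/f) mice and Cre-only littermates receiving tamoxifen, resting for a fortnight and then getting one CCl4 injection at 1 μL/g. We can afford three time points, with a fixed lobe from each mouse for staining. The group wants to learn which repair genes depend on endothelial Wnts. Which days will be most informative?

No choice of days will work until I change the order of the injections. After a fortnight without endothelial Wls, the mutants will escape visible damage, even though a thin Cyp2e1 band persists. I would be sequencing injured controls against apparently uninjured mutants and calling the difference repair.

So CCl4 goes first, on day 0, at 1 μL/g intraperitoneally, diluted fourfold in corn oil. Tamoxifen follows by the same route, at 250 mg/kg daily for three days, in both genotypes. I'll take blood on day 2 and confirm comparable ALT/AST rises before paying for libraries.

Days 5, 7 and 15 cover the return of zonation in controls. I'll stain the fixed lobes for glutamine synthetase, Cyp2e1 and E-cadherin, adding F4/80 on day 5.

Deletion also disrupts zonation without any injury, so missing pericentral transcripts won't by themselves show failed repair. For each gene and day, I need this contrast in log expression:

(mutant CCl4 − mutant vehicle) − (control CCl4 − control vehicle).

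I'll return the protocol with tamoxifen moved after CCl4 and all four groups harvested on those three days.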